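Anything present in great excess can influence a process, however feeble each molecule's effect. Today's reading gave me two examples. Ilyonectria fungal cells, stripped of their walls to take up DNA, need a sugar to keep them from bursting. With mannitol the DNA transfer works, while with the customary sorbitol it nearly fails. Nobody knows why.

Sorbitol also seems a harmless replacement for glucose around isolated lymph vessels, but it slows their spontaneous beating, possibly through metabolism. The mechanisms may be unrelated, yet both outcomes hang on an ingredient regarded as mere support.

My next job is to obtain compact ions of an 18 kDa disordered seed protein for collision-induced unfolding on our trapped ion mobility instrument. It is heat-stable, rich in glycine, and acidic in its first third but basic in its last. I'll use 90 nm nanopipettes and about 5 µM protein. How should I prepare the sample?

My counterpart to those sugars is whichever electrolyte I choose, since it will outnumber the protein thousands of times. Its ions could screen the acidic third from the basic one, letting the chain spread and costing me my precursors.

That is established for another disordered protein with attracting ends. Higher ionic strength, even from ammonium acetate, gives more highly charged, extended ions, and sodium adducts don't compensate. For mine it is a suspicion. Merely swapping ingredients won't do, though, because all salts screen.

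I'll start in 20 mM ammonium acetate without NaCl and compare 100 mM at identical emitter size and gentle settings, summing mobility distributions over all charge states by intensity. If the compact fraction falls at 100 mM, I'll stay at 20 mM and isolate a compact, low-charge ion.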